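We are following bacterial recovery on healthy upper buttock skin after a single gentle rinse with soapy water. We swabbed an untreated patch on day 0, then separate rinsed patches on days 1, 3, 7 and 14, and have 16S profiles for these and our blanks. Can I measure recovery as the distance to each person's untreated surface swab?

Yes. Calculate weighted UniFrac from each follow-up to that person's untreated swab, and plot it by day. Reference depth becomes a concern when the outer skin layers are removed. After about 15 tape strips, regrowth can resemble deeper layers, while the fresh wound holds too little bacterial DNA to serve as a baseline, although labs' findings are mixed. Your rinse leaves those layers in place, so the surface is the community you disturbed and the right reference. Check as usual that your baselines stand clear of the blanks, then go ahead.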